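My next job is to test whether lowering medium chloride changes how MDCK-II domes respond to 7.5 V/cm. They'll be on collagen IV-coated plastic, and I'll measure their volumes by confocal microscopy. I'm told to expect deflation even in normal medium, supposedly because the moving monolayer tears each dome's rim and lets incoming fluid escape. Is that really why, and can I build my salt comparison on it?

Rim damage is only a possible explanation. What I can rely on is that these domes deflate while the monolayer migrates, and inflate where LY294002 stalls it. That doesn't isolate migration as the cause, since blocking PI3K could instead change transport, junction tightness or wall tension.

Simply comparing deflation rates won't answer my chloride question either. I couldn't tell altered pumping from altered leakage or collapse.

I'll therefore compare the media with migration stalled. Any silicone stencils come off first, as they can take up the drug. Cultures get 25 µM LY294002 for 60 minutes at 37 °C, followed by perfusion at the same level. I won't double it, because 50 µM reverses migration.

Each medium needs its own drug-only control. I'll keep the surrounding cells in frame and choose domes in nearly immobile patches before measuring any lumens. Within each medium, I'll subtract the control's fractional volume change from that of the stimulated domes. My write-up will compare those differences as chloride's effect on the volume response under PI3K inhibition.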